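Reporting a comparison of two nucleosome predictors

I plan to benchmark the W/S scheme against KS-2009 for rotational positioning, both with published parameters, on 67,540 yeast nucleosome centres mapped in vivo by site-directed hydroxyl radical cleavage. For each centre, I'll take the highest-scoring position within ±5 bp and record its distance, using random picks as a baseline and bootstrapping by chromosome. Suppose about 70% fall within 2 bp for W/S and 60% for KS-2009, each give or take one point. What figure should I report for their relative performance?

I'll start with what chance gives me. The window contains 11 positions, five of them within 2 bp, so random picks succeed about 45% of the time. W/S is therefore about 25 points above chance and KS-2009 about 15, with neither near the ceiling. The window spans roughly one helical turn, so it tests rotational phase without admitting the equivalent peaks 10 bp away.

Could the map itself favour one model? Cleavage and centre calling can prefer particular bases near the dyad, and a predictor sharing that preference would get undeserved credit. But a ten-point gap represents a net difference of roughly 6,750 nucleosomes. Cleavage preferences involve a few bases near the tethered reagent, whereas both models accumulate signal over about fourteen helical turns, and neither is being fitted to these centres. Mapping errors of a base or so are also small beside the five-base error of an opposite rotational setting, and would mostly blur both scores. Bias might nudge the gap, but creating it would require a large, systematic shift towards the W/S phase, which seems unlikely.

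If the two one-point uncertainties were independent, the difference would carry roughly 1.4 points, about a seventh of the gap. I would take the actual interval from paired differences within each chromosome resample.

I would report that W/S outperforms KS-2009 by about 10 percentage points, placing 70% versus 60% of predictions within 2 bp of chemically mapped yeast centres, against a 45% random baseline, and give that paired interval alongside.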